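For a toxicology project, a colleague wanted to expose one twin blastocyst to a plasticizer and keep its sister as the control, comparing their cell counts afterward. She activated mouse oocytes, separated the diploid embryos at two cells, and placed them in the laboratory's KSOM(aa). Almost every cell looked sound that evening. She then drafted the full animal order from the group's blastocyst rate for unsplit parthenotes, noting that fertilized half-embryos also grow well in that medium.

The order is premature. Halved parthenotes can mostly fail in KSOM(aa) that suits both of her reference groups, and surviving separation does not predict development. She should try SAGE 1-Step and a second single-step human IVF medium on about 25 split parthenotes each, sharing activation batches. Evidence for the problem is narrow, so retaining KSOM(aa) for comparison is sensible. She should then budget from the lower confidence bound on the fraction of pairs producing two blastocysts, allowing also for activation, splitting and imaging losses.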